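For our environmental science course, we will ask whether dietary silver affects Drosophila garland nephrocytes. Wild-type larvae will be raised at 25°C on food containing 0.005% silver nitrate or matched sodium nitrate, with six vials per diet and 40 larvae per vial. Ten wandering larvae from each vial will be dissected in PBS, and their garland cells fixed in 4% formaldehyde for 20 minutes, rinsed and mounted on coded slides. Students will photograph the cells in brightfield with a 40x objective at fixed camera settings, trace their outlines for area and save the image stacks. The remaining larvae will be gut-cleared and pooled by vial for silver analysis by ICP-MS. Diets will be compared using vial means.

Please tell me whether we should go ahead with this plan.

The dose looks reasonable to me. At 0.005%, silver nitrate should be tolerated well enough to yield ten wandering larvae from forty, and matched sodium nitrate accounts for the anion. Some developmental delay is possible, but selecting wandering larvae compares roughly equivalent stages. Chloride and protein in the food will bind some silver, although ICP-MS on gut-cleared larvae will indicate whether exposure occurred. That measures whole-body burden, so it will not by itself place the silver in garland cells.

Chloride in the PBS is unlikely to matter, since any silver already stored inside the cells should stay there through dissection. Fixation and mounting can change apparent area, but both diets receive the same handling. Using vial means also avoids treating many cells from a shared vial as independent replicates, though six vials per diet could miss a small effect.

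The risk I would take seriously comes from what nephrocytes do. They filter hemolymph and store what they collect, so the silver-fed cells will probably contain yellow-brown or dark granules visible in brightfield. Students could then recognize the treatment despite the coded slides. Dark cells are also easier to find, and their granules may tempt students to trace the pigmented region while tracing the whole outline in pale controls. I am fairly confident about the color and less sure how much bias would follow, since these large cells should have visible edges even when unstained. The deposits would themselves be useful evidence of uptake, and stacks saved at fixed settings preserve them for later inspection.

I would go ahead, with a written tracing rule practiced beforehand on a pale cell and a dark one: measure every intact cell with a complete visible boundary, at its widest focal plane, following the outer edge regardless of pigment.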